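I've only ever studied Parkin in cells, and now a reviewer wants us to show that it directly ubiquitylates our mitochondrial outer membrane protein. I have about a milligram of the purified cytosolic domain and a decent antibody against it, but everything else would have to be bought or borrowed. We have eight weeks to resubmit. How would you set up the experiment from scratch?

Buy the enzymes, and make sure they include active PINK1, because Parkin is autoinhibited until it binds phospho-ubiquitin and is itself phosphorylated on Ser65.

1. This week, order human E1, UBE2L3 (UbcH7), untagged ubiquitin, untagged full-length Parkin and Tribolium PINK1, which is much more active in vitro than the human kinase. His6-ubiquitin may work with Parkin, but the tag can make some good substrates look poor. Try R&D Systems and MRC PPU Reagents in Dundee. Also get inactive Parkin C431A or C431F and, if possible, Miro1 as a positive control.

2. Plan 25 µl reactions in 50 mM Tris pH 7.5, 50 mM NaCl, 5 mM magnesium chloride, 0.5 mM TCEP and 2 mM ATP. Incubate 1 µM Parkin, 100 nM PINK1 and 5 µM ubiquitin for 30 minutes at 30°C.

3. Add 100 nM E1, 1 µM UBE2L3, 50 µM fresh ubiquitin and 1 to 2 µM substrate. Keep PINK1 low, since heavily phosphorylated ubiquitin is a poor donor. Stop samples at 0, 10, 30 and 60 minutes in reducing SDS buffer.

4. Blot with your antibody, looking for steps of about 8 kDa. Check Parkin autoubiquitylation on a second blot to confirm activation.

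5. For the figure, omit ATP, E2, Parkin, PINK1 and substrate in turn, and include inactive Parkin. Confirm that the bands are conjugates by showing a larger shift with tagged ubiquitin, such as Flag-ubiquitin, beside the untagged reaction.

If Parkin doesn't modify itself, check its phosphorylation on a Phos-tag gel and E2 charging on a non-reducing gel. If it's active but ignores your protein, try UBE2D2, then consider proximity, since Parkin normally finds substrates by docking on mitochondrial phospho-ubiquitin. You can mimic that by putting His-tagged substrate and phospho-ubiquitin together on nickel-lipid liposomes. Alternatively, add the enzymes to mitochondria from CCCP-treated HeLa cells, which lack Parkin, although this is weaker evidence of directness.

Allow two weeks for deliveries, two for pilots and two for three independent repeats, leaving two spare. Each reaction uses only a microgram or two of substrate, so you have plenty.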